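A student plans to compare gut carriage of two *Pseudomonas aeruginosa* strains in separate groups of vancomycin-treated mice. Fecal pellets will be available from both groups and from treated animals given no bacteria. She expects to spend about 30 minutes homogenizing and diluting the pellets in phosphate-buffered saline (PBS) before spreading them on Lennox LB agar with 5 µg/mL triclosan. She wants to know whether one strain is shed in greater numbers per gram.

**1. Would a difference between her counts establish a difference in carriage?**

It would not. Although *P. aeruginosa* resists triclosan, PBS handling reduces the number of colonies it forms on this agar. Cultures lose about a quarter to four-fifths of their count, depending on strain, and the mechanism is unknown. Limited evidence suggests that the undercount in mouse feces can exceed tenfold for one strain and be undetectable for another. Equal carriage could therefore look very unequal, even with identical processing.

**2. How should she obtain the counts?**

She should use Vogel–Bonner minimal (VBM) agar without triclosan, which works for feces from vancomycin-treated mice. She weighs 10–100 mg of feces, homogenizes it in 1 mL PBS and spins it for 30 seconds at 1,100 × g. She then dilutes the supernatant in tenfold steps in PBS and spreads a known volume of each dilution on VBM. CFU per gram is colonies × dilution factor × homogenate volume, divided by the product of plated volume and fecal mass, using milliliters and grams.

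Pellets from the uninoculated mice go through the same steps, to confirm that VBM suppresses the background in her animals. Merely replacing PBS with LB is not a dependable alternative, because that remedy is established only for pure cultures.

**3. What if changing the plates would be costly?**

She can test her existing method. For each strain, she spikes uninoculated feces and processes portions in PBS and in LB, with the real handling time, in three independent runs. She plates full dilution series on both triclosan agar and VBM. Matching counts that fall tenfold per dilution allow her to keep the protocol. If triclosan counts drop, she changes the agar, or uses prompt LB processing if the loss occurs only with PBS. Without that check, she should base the carriage comparison on VBM.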